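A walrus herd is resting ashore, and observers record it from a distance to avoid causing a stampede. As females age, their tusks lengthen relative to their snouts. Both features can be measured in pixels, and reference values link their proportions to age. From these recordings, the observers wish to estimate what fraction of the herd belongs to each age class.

Let a tusk of length L lie at angle θ to the image plane. At magnification m, it spans mL cos θ. An undistorted snout dimension S spans mS. The observed ratio is therefore r = (L/S) cos θ.

Magnification cancels, but angle remains. Since cos θ cannot exceed one, tilting either way lowers r, and averaging over more animals cannot remove the error. An animal falls below a class threshold T whenever cos θ < T/(L/S). For a true ratio of 0.70 and a threshold of 0.65, about 22 degrees suffices.

One picture seldom reveals so slight a tilt. As the head moves, however, θ varies, and r approaches the truth as θ approaches zero. The procedure follows from this.

1. Choose animals at random throughout the herd, because the shoreline is rich in dependent young.

2. Obtain roughly 40 seconds of footage on each side of the moment of selection.

3. Always compare the frames and measure the one with θ nearest zero. This is the step that reduces the bias.

4. For female ages 2, 3, 4–5, 6–9, 10–15 and over 15, use lower bounds of 0.10, 0.27, 0.45, 0.65, 0.94 and 1.27 when S is frontal snout width. Use 0.09, 0.36, 0.66, 1.05, 1.59 and 2.13 when S is snout depth in profile. Body size identifies calves and yearlings.

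5. Place unmeasurable animals by eye in 0–2, 3–5 or 6+ where possible, since they are disproportionately young.

6. Score a subsample on both first acceptable and best frames. Report, by starting class, the proportion reclassified and the mean signed shift with a bootstrap interval. Pool classes that shift readily.

Fewer boundaries allow fewer crossings, so lone stills call for the three broad classes and a warning that ages are probably low. Geometry establishes that direction, but supplies no correction factor without the angles and cannot remove variation in growth.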